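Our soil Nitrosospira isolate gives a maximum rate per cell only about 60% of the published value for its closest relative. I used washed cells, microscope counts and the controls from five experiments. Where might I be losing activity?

You may not be losing any, since close relatives can easily differ this much, and per-cell rates depend heavily on cell size and counting method. If there is a real loss, I'd check these in order:

- Washing can damage or lose cells. Count the final suspension, try one gentle wash or filter collection, and assay promptly.
- Microscope counts include inactive cells. Harvest in mid-exponential phase, before the medium acidifies, and check whether the paper used viable counts, which inflate per-cell rates.
- Your controls may contain solvent if they came from inhibitor experiments. DMSO and alcohols can inhibit ammonia oxidation, so use solvent-free controls for this comparison. Even 0.1% DMSO can lower the maximum rate while growth looks normal, though this may not hold for every strain, so check yours as below.
- Assay conditions may be limiting. Match the published temperature and pH, which set the free ammonia concentration, and confirm that doubling the ammonium or shaking faster doesn't raise the rate.

The quickest test is to split one culture into unwashed cells, washed cells and washed cells with any solvent you used. Run triplicates at matched pH and saturating ammonium, since a solvent effect can be hidden at low substrate. Count each suspension, and take four or five nitrite readings over an hour. Use a young culture so that background nitrite doesn't swamp the increase.

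If all three agree, compare rates per unit protein or cell volume, ideally with the relative run alongside. A gap that persists is reasonable to report as a strain difference.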